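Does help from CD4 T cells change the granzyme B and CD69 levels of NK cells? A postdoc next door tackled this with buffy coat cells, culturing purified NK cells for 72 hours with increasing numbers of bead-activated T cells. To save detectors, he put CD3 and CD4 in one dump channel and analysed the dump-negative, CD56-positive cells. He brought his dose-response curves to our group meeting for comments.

Each point on his curves may describe a different selection of NK cells. In these cultures, a few percent to over a third can acquire CD3, and by day three most may be CD4-dim. His dump channel throws such cells away, probably favouring those that T cells left untouched.

We recommended a repeat with NK identity fixed in advance:

1. Verify purity, then incubate the NK cells alone in 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash thoroughly.
2. Distribute them across all ratios, including NK-only wells. Add unlabelled controls of each cell type.
3. Collect with EDTA and pipetting. Give CD3 and CD4 separate channels, and avoid FITC antibodies.
4. Analyse every live CFSE-positive singlet, checking CD56 and retaining CD3-positive and CD4-dim cells.

Bias in these readouts is expected but unproven. He can calculate it as f × [P(retained) − P(excluded)], where f is the fraction of labelled cells that negative gating rejects and P is the percentage positive. Granzyme B may fall moderately even with correct gating.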